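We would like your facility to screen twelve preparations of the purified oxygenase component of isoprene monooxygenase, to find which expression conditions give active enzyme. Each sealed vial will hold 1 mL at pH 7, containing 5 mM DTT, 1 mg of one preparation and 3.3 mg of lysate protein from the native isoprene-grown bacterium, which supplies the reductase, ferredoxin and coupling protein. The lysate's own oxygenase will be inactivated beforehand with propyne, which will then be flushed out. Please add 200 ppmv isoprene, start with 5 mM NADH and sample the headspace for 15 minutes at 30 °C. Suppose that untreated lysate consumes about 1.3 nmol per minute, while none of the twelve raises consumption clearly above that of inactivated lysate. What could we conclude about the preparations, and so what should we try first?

My first thought is that all twelve are inactive, but I need to know what a good preparation would have shown.

Untreated lysate consumes 1.3 × 15 ≈ 20 nmol per run. Assuming 110 kDa per active site, 1 mg of oxygenase contains 1,000/110 ≈ 9 nmol of sites. Matching the lysate therefore takes only about two turnovers each, which seems easy, provided the partner proteins can serve the added enzyme.

Can they? If I assume oxygenase makes up 5% of the lysate, its partners normally serve 0.05 × 3.3 ≈ 0.17 mg, and we are adding six times that. Even at 15%, we are adding double. Those partners are also far more dilute than in the cell, so they may already limit the rate near 1.3 nmol per minute. Inactivated native enzyme and any inactive purified molecules could then compete for coupling protein and ferredoxin. A useful preparation with a fifth of its sites active might give only 1.3/5 ≈ 0.3 nmol per minute, which headspace sampling could miss.

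I doubt that NADH, oxygen or DTT is responsible, because untreated lysate works under the same conditions. That control cannot, however, exclude residual propyne or damage to the partners during flushing.

I would conclude only that no preparation restored activity in this mixture, and would reject no expression condition yet. First I would retest two or three preparations with separately expressed coupling protein and ferredoxin, at roughly 20 µM each to exceed the 9 µM sites, against equally supplemented inactivated lysate. I expect this to reveal active enzyme if it is present, though with only moderate confidence, since reductase could become limiting next.

As precautions, I would give untreated lysate the same supplement, where stimulation would confirm partner limitation, and mix treated with untreated lysate to check for inhibitory carryover.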